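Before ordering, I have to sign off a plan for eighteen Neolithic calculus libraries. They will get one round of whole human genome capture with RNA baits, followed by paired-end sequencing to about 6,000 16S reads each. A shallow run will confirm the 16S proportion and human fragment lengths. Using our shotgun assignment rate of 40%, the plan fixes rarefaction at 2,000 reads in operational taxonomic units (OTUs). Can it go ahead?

Both quality checks stop short of the quantity we actually need. Stand-ins like these are useful while their relationship to the final output stays fixed, and adding a step to a workflow can break that relationship without disturbing the stand-ins at all.

Our stand-ins are 16S proportion and fragment length, and our output is assigned reads. The plan expects 2,400 per library. If the real figure falls below 2,000, rarefaction will discard that library, and we could lose most of the set after passing every check.

That is likely here. Captured calculus can assign only about half the usual fraction of its 16S reads, even as the 16S proportion holds and human fragments get longer. The reason hasn't been established. My working estimate is 6,000 × 0.4 × 0.5, or 1,200.

I'll send the plan back with the depth doubled to about 12,000 16S reads. The shallow run should include several libraries both before and after capture, carried right through OTU picking, so that we get our own factor. It should also report duplication, which can climb about fifty-fold and make deeper sequencing wasteful. We'll choose the rarefaction depth once assigned counts are in, and can then expect phylum profiles much like the shotgun ones.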